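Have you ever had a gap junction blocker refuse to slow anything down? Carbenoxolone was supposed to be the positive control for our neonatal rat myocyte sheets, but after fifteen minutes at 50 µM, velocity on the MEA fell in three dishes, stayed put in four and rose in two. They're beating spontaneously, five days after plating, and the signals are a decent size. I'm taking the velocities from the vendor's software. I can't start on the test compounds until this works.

My best bet is that the velocity measurement is hiding the effect. In spontaneously beating sheets, carbenoxolone can shift the pacemaker and change the rate. Software that divides distance from the earliest electrode by delay can then report changes in either direction. Compare activation maps before and after treatment in your nine dishes. A moved origin or colliding fronts would make those comparisons unreliable.

Next time, pace from one edge at about 2 Hz, or just above the spontaneous rate, and confirm capture. Mark activation at the steepest negative slope and fit local velocities, excluding electrodes beside the stimulus. Hold the dishes at 37 °C and include a vehicle control, since a medium change alone can shift velocity.

If paced velocity still doesn't fall, the block is probably too weak, as conduction tolerates considerable uncoupling. Make fresh carbenoxolone and use serum-free solution, because it binds albumin strongly. Try 50 and 100 µM, recording every five minutes for thirty minutes.

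Should that fail, heptanol at about 1 mM acts within minutes and washes out, although it also affects sodium channels. That is enough to show that your assay detects slowing, so you can start on the test compounds.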